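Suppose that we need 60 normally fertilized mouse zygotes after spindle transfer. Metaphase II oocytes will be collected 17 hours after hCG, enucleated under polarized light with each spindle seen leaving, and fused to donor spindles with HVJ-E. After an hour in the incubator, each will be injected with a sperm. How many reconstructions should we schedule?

Leftover recipient chromosomes are the usual worry, but every removal here is confirmed by eye. More important is that living cells are handled roughly just before they must perform, and cells react to such treatment. Muscle precursors transfected in suspension, for example, form few fibres, possibly because detachment and concentrated reagent stress them.

Here, aspiration and fusion can activate the oocyte, probably through calcium entry. Some oocytes may resume meiosis during the spermless hour, so a schedule based on ordinary injection rates could fall short.

Inject the intact recipient first. Move it immediately into 2.5 µM cytochalasin B for 5–10 minutes, exchange spindles, fuse promptly and wash well. This can keep fertilization near the injection-only rate. If yours is 85%, schedule about 71 reconstructions, plus a margin. Results differ among laboratories, so pilot both orders against injection-only controls before fixing that number.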